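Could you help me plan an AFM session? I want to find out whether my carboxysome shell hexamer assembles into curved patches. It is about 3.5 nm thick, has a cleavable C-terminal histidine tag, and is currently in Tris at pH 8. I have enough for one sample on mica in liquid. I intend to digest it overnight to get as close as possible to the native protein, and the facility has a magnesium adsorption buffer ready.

Cancel the digestion and spend your one sample on the tagged protein, with its linker and protease site intact. Without the tag, it may not bind negatively charged mica. Magnesium and heavier loading can restore adsorption, but may give flat sheets that hide the curvature you want to measure. The likely reason is that direct adhesion flattens them, while flexible cationic tags leave a little space for bending.

Beforehand, find which face carries the C termini. That side will probably face the mica, which tells you how to interpret the direction of any bend.

Exchange the protein into phosphate or MES at pH 6.5 with no divalent cations. The lower pH increases the charge on the histidines, and these buffers support extended curved assemblies of carboxysome proteins.

Apply about 50–100 ng to fresh mica, aiming for islands with bare surface between them. If it stays empty, go to pH 6.0 or add a little protein before considering magnesium. Be sparing, as coverage can suddenly become complete.

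Give assembly tens of minutes, up to about an hour, and follow it by rescanning. You can adjust the time and monovalent salt. Leave out glutaraldehyde, which can disrupt the sheets, and do not average scans minutes apart, since the patches rearrange.

Measure height from bare mica. For your protein, roughly 4–5 nm would fit tethering, while about 3.5 nm would suggest direct contact. Draw a profile across each patch and calculate arctan(rim rise / horizontal distance) for its slope. Rims rising much less than 3.5 nm are unlikely to be second layers, and bending in isolated islands argues against crowding.

When you have more material, try a different linker or a short lysine tag, plus a related protein with the original tag. These checks matter because the evidence is limited to one family. Your protein may remain flat, and bending on mica would not prove bending in cells.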